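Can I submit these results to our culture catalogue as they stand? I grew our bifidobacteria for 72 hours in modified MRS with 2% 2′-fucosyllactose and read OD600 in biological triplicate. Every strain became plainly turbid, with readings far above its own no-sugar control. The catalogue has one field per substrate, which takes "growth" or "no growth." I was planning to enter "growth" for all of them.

Best answer: Final OD can decrease as oligosaccharide concentration increases, so a reading at 2% may fall well short of a strain's best yield. That matters when you rank strains or label them weak or moderate, and you would then test a range of lower concentrations first. Your catalogue asks only whether growth occurred, and every strain clearly exceeded its no-sugar control. A higher yield at another concentration would leave every entry the same. Go ahead and enter "growth" for all of them. No further cultures are needed.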